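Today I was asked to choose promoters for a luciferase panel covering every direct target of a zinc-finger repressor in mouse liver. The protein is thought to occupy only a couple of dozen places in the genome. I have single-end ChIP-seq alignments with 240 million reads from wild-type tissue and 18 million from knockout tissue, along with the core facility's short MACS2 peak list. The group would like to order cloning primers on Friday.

The panel can only be as complete as the peak list, and this ChIP is about thirteen times deeper than its control. MACS2 scales the larger library down, but that is not equivalent to having fewer reads. For a factor with few sites, the full library can give about half the peaks that smaller random samples do. I could be leaving out half the promoters, so I will redo the calls first.

I need the fragment length, L, which I will get from strand cross-correlation.

Next comes the step that matters most: drawing five random subsets near the knockout's depth, at up to about 1.5 times its size. A target of 24 million divided by 240 million gives a fraction of 0.1. I will run `samtools view -b -s 1.1 chip.bam > sub1.bam`, then repeat with 2.1 through 5.1 to change the seed. To be safe, I will sample before removing duplicates.

I will call each subset against the knockout at q = 0.05, and the full library likewise. If the full library gives fewer peaks, it will not define the panel. Evidence for this loss rests on one factor and an early MACS2 release, so I need that comparison.

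Could strict thresholds still be hiding targets? To find out, I will call the subsets again with `-p 0.001 --scale-to large --nomodel --extsize L`. Those lists will be mostly noise, so I will run irreproducible discovery rate (IDR) analysis on all ten pairs and keep peaks that consistently pass 0.01. If they match the default subset calls, I have my candidates. Otherwise I will try other depths and look for a stable list.

Finally, I will browse both tracks around related genes and list any weak additions separately. Subsets inherit their library's artifacts, so the candidates need ChIP-qPCR against knockout liver before we clone them.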